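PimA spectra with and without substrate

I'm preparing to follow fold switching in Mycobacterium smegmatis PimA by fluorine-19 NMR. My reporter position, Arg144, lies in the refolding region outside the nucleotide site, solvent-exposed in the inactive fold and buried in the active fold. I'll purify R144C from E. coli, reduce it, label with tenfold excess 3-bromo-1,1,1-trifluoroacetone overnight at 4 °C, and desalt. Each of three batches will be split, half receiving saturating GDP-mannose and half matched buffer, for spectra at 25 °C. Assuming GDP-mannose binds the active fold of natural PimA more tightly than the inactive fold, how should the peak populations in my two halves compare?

Let's begin with what the fluorine sees. Its shift reports local surroundings, so exposed and buried positions should give different signals. A refolding event is likely slow enough to leave separate peaks, whose fully relaxed areas give us populations. The buried signal will probably be broader, so we compare areas instead of heights.

Could our modification spoil the model? We are replacing a charged arginine with a neutral fluorinated group at a position that becomes buried, so the starting balance may well move. But the direction of the response depends on which fold binds donor more tightly, and our label is outside the nucleotide site. To erase the response, we would have to remove that preference, misfold the protein, or push one fold down to a few percent, which takes roughly 8 kJ/mol from an even balance. That is possible but not the likeliest outcome for a position already exposed in one fold. An activity or binding comparison with wild type would check it.

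What else could give two peaks? Residual reagent or a labelled native cysteine could, but free reagent would be sharp, and separate labelled sites would not trade area. Direct contact with donor is also unlikely at this position. If there were no coupling between binding and folding, we would see the same proportions in both halves, perhaps with small shifts in peak position.

So we expect the GDP-mannose half of each batch to show a larger active-fold peak and a correspondingly smaller inactive-fold peak, with the total area conserved. At saturation, the active-to-inactive ratio rises by the ratio of the two affinities. For illustration, a fourfold preference would turn 40:60 into about 73:27. The inactive peak need not vanish, and while the direction should match natural PimA, the exact percentages belong to our labelled variant.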